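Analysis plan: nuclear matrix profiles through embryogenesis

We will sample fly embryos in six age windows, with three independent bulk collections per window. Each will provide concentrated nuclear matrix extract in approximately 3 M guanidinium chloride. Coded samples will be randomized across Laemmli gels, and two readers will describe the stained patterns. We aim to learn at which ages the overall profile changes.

We will omit cleanup, saving eighteen precipitations. Abundant fly matrix extracts give usable patterns even though guanidinium and dodecyl sulfate aggregate in the wells, and we expect this throughout the series.

Samples will be matched at 3 M, mixed 4:1 with 5× Laemmli buffer, boiled and loaded. Gels will run at 80 V until the aggregate forms and dye enters the stack. We will then cut the power, flush the wells, replace the gel compartment's buffer, and continue.

Because protein loss is undetermined, quantification would require a recovery check. We will score patterns qualitatively.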